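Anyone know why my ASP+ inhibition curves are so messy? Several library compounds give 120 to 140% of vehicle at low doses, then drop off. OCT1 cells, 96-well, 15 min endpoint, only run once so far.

My best bet is a plate or normalisation effect, given a single run.

- Low vehicle readings inflate everything else. Scatter controls across inner wells, match DMSO throughout and stagger timing consistently.
- Compounds may fluoresce or alter ASP+ brightness. Read them on cells without ASP+, and with ASP+ on empty-vector cells, then subtract the background.
- At 15 minutes, signal may reflect efflux and mitochondrial accumulation as well as uptake. Use slopes over the first 2 to 5 minutes, with about 2 µM ASP+.

Repeat in triplicate with a shuffled layout, a known inhibitor such as quinidine, and a viability check at the top doses. If the bump follows the compound and needs OCT1, keep those values. It could be real stimulation or slowed efflux, since other OCT1 substrates may accumulate and block exit even at low doses. Compare washout of preloaded ASP+ with and without the compound, and test a second substrate before fitting IC50s.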